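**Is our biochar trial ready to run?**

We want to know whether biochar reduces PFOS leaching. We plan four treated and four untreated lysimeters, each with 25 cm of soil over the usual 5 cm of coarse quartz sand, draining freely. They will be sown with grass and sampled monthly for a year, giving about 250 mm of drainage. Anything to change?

**Best answer**

Both treatments are read through a material that you assume is passive. Where surface is plentiful, it can remove much of a dissolved compound. The imaging dye indocyanine green, for instance, appears as a ring in narrow tubing, probably because it coats the wall.

If your sand intercepts PFOS, even the controls will look clean, hiding any benefit from biochar.

Drained sand does intercept it, at air-water interfaces. As a rough estimate, breakthrough takes 65 mm of drainage per centimetre, so your bed could swallow the whole year. Try stainless mesh over a perforated plate, or minimal coarse gravel sized for under 25 mm of delay. Verify either with PFOS and bromide under unsaturated flow, and extract any gravel with its pore water at harvest.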